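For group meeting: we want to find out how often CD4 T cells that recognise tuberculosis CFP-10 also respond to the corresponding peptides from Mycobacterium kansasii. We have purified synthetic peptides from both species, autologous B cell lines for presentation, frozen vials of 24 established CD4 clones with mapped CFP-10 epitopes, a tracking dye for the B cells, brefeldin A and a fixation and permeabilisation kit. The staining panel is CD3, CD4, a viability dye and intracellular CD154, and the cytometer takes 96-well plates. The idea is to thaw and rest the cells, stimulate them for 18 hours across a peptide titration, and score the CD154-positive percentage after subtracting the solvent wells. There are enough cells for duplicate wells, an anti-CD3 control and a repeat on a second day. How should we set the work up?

If a clone does recognise the M. kansasii peptide, we need that peptide presented, the thawed cells able to respond, and the CD154 still there when we fix. Presentation looks secure, since autologous B cells carry the right class II molecules and synthetic peptides can load at the surface. A clone that thaws badly could pass for one that discriminates between species, but it would also fail with its own tuberculosis peptide and anti-CD3, so we would notice. Weak cross-recognition could be missed at a single dose, which the titration covers.

Could we lose the signal over 18 hours? CD40 on the B cells can drive surface CD154 down, and that would worry us with a surface stain. We are staining inside the cells, though, and brefeldin A holds newly made CD154 away from CD40 provided it goes in early, so a blocking antibody should be unnecessary. Overnight brefeldin may cost some viability, probably modestly, and both peptide series bear that cost equally. The tracking dye keeps B cells out of the denominator, while the solvent wells reveal any lingering activation.

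Our answer will describe these 24 clones responding to peptide. Wherever the mapped epitope is identical in the two species, a shared response simply reflects conservation.

We can go ahead as proposed. We will thaw and rest the clones, mix them with labelled autologous B cells, and run both titrations in duplicate on the same plate with solvent and anti-CD3 wells, adding brefeldin A about two hours in. At 18 hours we will stain and score CD154 in live, single, tracker-negative CD3 and CD4 positive cells. After the second day's repeat, we will report how many clones respond to the M. kansasii peptide out of those responding to the tuberculosis one, with the paired curves alongside.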